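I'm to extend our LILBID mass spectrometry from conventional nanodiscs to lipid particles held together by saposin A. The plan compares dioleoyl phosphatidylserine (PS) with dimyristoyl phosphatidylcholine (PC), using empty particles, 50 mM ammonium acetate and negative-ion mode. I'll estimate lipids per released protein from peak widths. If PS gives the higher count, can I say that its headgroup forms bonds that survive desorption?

That would assign the outcome to the most interactive-looking part of a molecule when other parts also differ. A protein that mostly touches those other parts may gain little from the extra bonds on offer. Saposin shields lipid tails, as a nanodisc scaffold does, and my two lipids have different tails. They might also form particles of different sizes. I could end up crediting salt bridges for an effect of chains or assembly.

In conventional nanodiscs, anionic or hydrogen-bonding headgroups don't increase retention. Dioleoyl PC, PS and phosphatidylglycerol (PG) are nearly equal, and counts fall with smaller scaffolds or dimyristoyl PG, while PC stays high. Tail contact is only a proposed explanation, so for saposin I have a suspicion and no more.

I'll add dioleoyl PC, check particle size and homogeneity by size exclusion, and measure replicate preparations at one laser energy. If saposin behaves like the usual scaffold, the two dioleoyl samples should agree within a lipid or two. Only a reproducible PS excess with matched chains and sizes would support a headgroup effect, and even that wouldn't identify the bonds.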